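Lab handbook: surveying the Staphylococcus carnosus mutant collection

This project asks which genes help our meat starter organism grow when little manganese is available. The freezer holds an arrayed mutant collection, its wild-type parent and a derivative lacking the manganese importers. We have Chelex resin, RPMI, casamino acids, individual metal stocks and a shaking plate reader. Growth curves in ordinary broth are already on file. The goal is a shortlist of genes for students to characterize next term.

1. Treat RPMI plus 1% casamino acids with Chelex, then restore just 1 mM MgCl₂ and 100 µM CaCl₂. Leave out iron and zinc as well as manganese. This choice matters most, because a mere 1 µM iron can make a sensitive mutant look healthy. Enzymes switching cofactors might explain this, although that is untested.

2. Grow overnight starters in this base and inoculate at 1:100. Starters from rich broth would bring stored metal with them.

3. Prepare unsupplemented wells, wells with 1 µM manganese, iron or zinc individually, and replete wells with all three. Separate additions reveal which metal relieves a defect. When plates are scarce, start with the base and manganese wells, then give hits the whole set.

4. Run a pilot with wild type and, if available, a known sensitive mutant. Wild type cannot expose masking by itself, and the precedent is just one gene in another species. If growth is barely detectable, add the minimum supplement needed and verify that the mutant still lags.

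5. Before the plateau, calculate R = mutant OD / wild-type OD from blank-corrected readings in each condition. Shortlist strains with R below one in the base and nearer one with manganese. Retain those that iron also restores, since an ordinary dropout screen would miss them.

6. Establish specificity independently, because the base is short of several metals. Move each mutation into the importer-deficient strain and compare against that parent. A deeper defect implicates manganese and can bring out weak hits. Alternatively, show that calprotectin causes the defect while its variant that cannot bind manganese does not.

7. Measure cellular manganese and a starvation reporter to distinguish supply from need. Normal content with a stronger signal suggests increased demand.

8. Repeat with other carbon sources and with oxidative stress, because either can alter the phenotype, which may vanish or even reverse.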